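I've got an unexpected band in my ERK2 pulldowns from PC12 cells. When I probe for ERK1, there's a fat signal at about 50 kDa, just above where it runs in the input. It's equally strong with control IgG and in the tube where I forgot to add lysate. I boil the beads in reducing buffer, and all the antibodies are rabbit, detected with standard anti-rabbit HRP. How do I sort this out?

That's almost certainly the heavy chain of your IP antibody. Boiling in reducing buffer releases it at about 50 kDa, just above ERK1 at 44 kDa, and your anti-rabbit HRP detects it directly. The tube without lysate was the ideal control, because it shows that the band comes from your reagents.

The easiest fix is a conformation-specific secondary, such as rabbit TrueBlot or VeriBlot, which recognises the native blotting antibody and largely ignores denatured IgG. Start at about 1:1,000 and make sure the samples are fully reduced, using fresh 50 to 100 mM DTT and 5 to 10 minutes at 95°C. A light-chain-specific anti-rabbit HRP also works well here, since it leaves only a band near 25 kDa, well clear of both ERKs. If you have spare eluate, run a fresh blot, because stripping often leaves some of the old secondary behind.

You could instead probe with a mouse ERK1 antibody and an anti-mouse secondary cross-adsorbed against rabbit IgG, or use a directly HRP-conjugated primary. Whichever you choose, keep the IP antibody to 1 to 2 µg and run a 10% gel until the 25 kDa marker is near the bottom, as a large mass of heavy chain can distort nearby bands even when you can't see it.

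If it still interferes, crosslink the antibody to the beads with DMP or BS3. Wash off uncoupled antibody with a brief glycine rinse before the IP, then elute with 0.1 M glycine at pH 2.5 and neutralise immediately with Tris.

Keep the IgG and no-lysate lanes next time, and probe for ERK2 to confirm that the pulldown worked. Real ERK1 should line up with the input band and be absent from both controls. If you do see it, check specificity before calling it an interaction, because the two ERKs are about 85% identical and many antibodies recognise both. On a well-resolved input lane, each antibody should detect only its own band, at 44 or 42 kDa.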